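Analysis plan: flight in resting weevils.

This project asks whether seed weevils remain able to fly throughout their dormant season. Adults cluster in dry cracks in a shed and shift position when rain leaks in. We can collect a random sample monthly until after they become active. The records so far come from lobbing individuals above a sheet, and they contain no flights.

The existing zeros will not be interpreted as flight loss, since capable fliers can be wholly unresponsive to lobbing while dormant. Each month, we will instead set about 20 weevils on a wet earthen tile, half immersed and touching no tray wall. Wetness supplies the motive, and the moat makes flying the exit. Our outcome will be the number flying over the number tested, with water entries tallied apart. Because support comes from a single darkling beetle species, we will first try both procedures on separate dormant groups. Flight in either establishes ability.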